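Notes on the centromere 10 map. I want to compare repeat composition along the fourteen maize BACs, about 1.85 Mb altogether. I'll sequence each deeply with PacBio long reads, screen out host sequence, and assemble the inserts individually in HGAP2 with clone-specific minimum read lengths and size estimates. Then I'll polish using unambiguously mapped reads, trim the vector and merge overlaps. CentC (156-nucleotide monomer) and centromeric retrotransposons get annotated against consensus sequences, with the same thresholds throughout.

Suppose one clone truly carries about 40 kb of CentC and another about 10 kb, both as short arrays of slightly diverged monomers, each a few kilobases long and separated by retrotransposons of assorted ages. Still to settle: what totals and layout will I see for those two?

I should see close to 40 kb of CentC in one clone and 10 kb in the other, roughly 255 and 65 monomers, laid out as short arrays between retrotransposons in their true order.

Could HGAP2 collapse or duplicate copies? That would take nearly identical stretches longer than the reads. Each array is only a few kilobases, so at this depth many reads will cross it completely and anchor in both flanks. Retrotransposons of different ages provide distinct sequences and junctions, and assembling each BAC alone prevents confusion between clones. Shared annotation thresholds might drop a few degenerate monomers from either total, but the roughly fourfold difference can go on the map.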